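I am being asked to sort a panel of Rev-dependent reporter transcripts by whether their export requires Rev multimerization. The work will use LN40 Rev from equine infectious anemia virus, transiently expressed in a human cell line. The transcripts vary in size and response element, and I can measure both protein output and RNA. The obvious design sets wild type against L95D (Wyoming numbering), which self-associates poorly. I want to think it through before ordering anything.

The choice of mutant matters most. In human lines, L95D loses nuclear localization along with self-association. It fails even on mat, a short transcript that tolerates poor multimerization, and mislocalization causes at least part of that. I could end up calling the whole panel dependent for the wrong reason.

First, I'll fuse an SV40 nuclear localization signal (NLS) to the C-terminus of L95D. This partly restores localization and brings back Mat expression, while self-association and Gag-Pol expression stay defective. Its reference will be wild-type Rev with the same NLS.

Second, I'll order E109K (LN40 numbering), to compare with ordinary wild type. It localizes normally and supports Mat while sharply reducing Gag-Pol. I need lysine there, since my habitual alanine substitution would do nothing.

Third, I'll test every transcript with both pairs and with no Rev, including mat in each run. Both mutants fall further behind on longer transcripts, though whether length or added inhibitory sequence is responsible is unsettled. There is no common cutoff, and equally long RNAs can differ, so one construct can't represent a size class. I'll also hold the Rev dose constant, remembering that at low doses E109K gives more Mat than wild type.

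Fourth, I'll collect cytoplasmic, nuclear and total RNA. Protein output can look normal despite reduced export, and total RNA will help me distinguish retention from a change in abundance.

Fifth, I'll express each mutant's export relative to its own reference and set that beside the mat value. L95D-NLS runs below wild type even on short RNAs, so a modest shortfall won't be enough. E109K keeps more self-association than L95D, so normal activity with it won't earn a transcript the label "independent."

Transcripts exported below wild type, with a deficit clearly beyond any on mat, will go in the dependent column. I'll list the rest as showing no demonstrated dependence.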